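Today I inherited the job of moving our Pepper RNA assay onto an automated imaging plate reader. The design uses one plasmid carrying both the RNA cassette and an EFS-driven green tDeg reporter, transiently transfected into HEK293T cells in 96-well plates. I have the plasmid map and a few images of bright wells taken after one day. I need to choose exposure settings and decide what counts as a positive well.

Bright wells tell me little until I see the same plasmid without Pepper. Whatever instrument I use, darkness depends on the cells clearing unprotected reporter, and EFS can apparently outrun that clearance. Shortening the exposure would dim both conditions without improving their ratio.

I will therefore settle the promoter first. My rough guides are twofold induction with a glowing baseline for EFS, tenfold for UbC, and sixfold for miniCMV, where low output restricts the signal. They come from sparse cytometry evidence and may not carry over to my plasmid or imager.

I will make all three versions, each with and without the aptamer, and confirm similar RNA expression among those that carry it. After a day, I will image them at one unsaturated exposure and divide mean cell intensity with aptamer by mean intensity without, noting any autofluorescence correction because it inflates the quotient. I will adopt the largest quotient with almost blank negatives and readable positives, probably UbC, and cross-check it by cytometry. The positive-well cutoff comes after that.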